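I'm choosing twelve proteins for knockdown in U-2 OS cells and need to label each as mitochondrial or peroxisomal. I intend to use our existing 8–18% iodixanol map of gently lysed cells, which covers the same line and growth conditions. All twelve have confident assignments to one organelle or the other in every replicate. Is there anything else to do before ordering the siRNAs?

Most people would simply use those assignments, and here that is right. Finely stepped differential centrifugation separates this pair better in gently lysed osteosarcoma cells, which matters when planning a new map around them. But your gradient, stronger overall, still distinguishes them, and the methods agree on these assignments wherever both classify a protein. Yours are already confidently classified. Separation varies between labs, so glance at your existing markers, including endoplasmic reticulum and endosomes, in later principal components too. Keep the labels and order the siRNAs without refractionating.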